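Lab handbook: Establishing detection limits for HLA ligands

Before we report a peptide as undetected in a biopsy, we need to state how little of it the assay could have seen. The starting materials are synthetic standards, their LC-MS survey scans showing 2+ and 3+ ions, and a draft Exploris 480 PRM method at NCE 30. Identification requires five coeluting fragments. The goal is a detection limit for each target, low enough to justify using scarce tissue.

1. Settle collision energy before preparing dilutions, because the fifth strongest fragment limits detection.
2. Flag precursors whose charge exceeds their total of Arg, Lys and His, ignoring the N-terminal amine. They cleave easily, so a short 3+ ion can peak in the mid-teens, about half the default and sometimes ten units below its 2+ form.
3. Infuse standards with separate isolation windows, flagged ones first. Scan NCE 4 to 42 in steps of 2, five times each in random order, because counting alone cannot locate the peak.
4. Discard precursor-derived ions and fragments under three residues, which say little about sequence.
5. Average the replicates and select the energy giving the highest absolute fifth-ranked intensity. Do not raise it into the twenties to secure five fragments, since they can be plentiful while precursor remains.
6. Check that intensity drops on both sides. A gain of at least 1.5-fold over NCE 30, with one-sided Welch's p below 0.05, shows clear benefit.
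7. Confirm the dominant charge by LC-MS, then acquire reference spectra and matrix dilutions at the selected energy, because detection limits depend on that setting.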